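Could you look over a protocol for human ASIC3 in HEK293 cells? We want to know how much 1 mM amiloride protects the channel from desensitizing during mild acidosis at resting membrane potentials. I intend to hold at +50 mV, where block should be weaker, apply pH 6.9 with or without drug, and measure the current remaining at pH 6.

Add −70 mV, because protection may not carry across voltages. For rat ASIC3 in CHO-K1 cells, amiloride's acidic shift in steady-state desensitization is about half a pH unit at −70 mV and nearly disappears at +50 mV with internal sodium. Whether the human channel follows suit is an open question. Keeping pipette solution and calcium identical, condition for 20 seconds with and without drug at both voltages. Test at pH 6 without drug, normalizing to steps from pH 8. Base your conclusion about resting cells on the −70 mV result.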